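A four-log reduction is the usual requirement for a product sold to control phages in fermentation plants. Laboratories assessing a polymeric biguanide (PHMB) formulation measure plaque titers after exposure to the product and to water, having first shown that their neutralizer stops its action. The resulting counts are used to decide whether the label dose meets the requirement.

A clump of viable phages yields just one plaque. Since PHMB can cause clumping, groups of 100 could in principle supply two of the four logs without killing anything, however good the neutralizer. Before judging the product, tabulate dilution-corrected titers for several exposure times and consecutive dilutions. True inactivation cannot reverse with time or depend on the dilution plated. Repeated rises and falls beyond counting error and control scatter therefore make kill unquantifiable, and must not be averaged away. An orderly table establishes plaque loss only, because clumps may be stable.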